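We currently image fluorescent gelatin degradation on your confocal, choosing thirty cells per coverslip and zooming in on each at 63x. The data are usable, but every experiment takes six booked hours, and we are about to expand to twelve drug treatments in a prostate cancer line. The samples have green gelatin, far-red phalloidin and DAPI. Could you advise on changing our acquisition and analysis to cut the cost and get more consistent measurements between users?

I'd switch to automated, tiled fields at 20x and measure degraded area per cell. A widefield system is usually sufficient for thin gelatin and cheaper to book. Preset positions also remove the bias of choosing cells by eye.

Start with a 20x objective of about 0.75 NA, pixels around 0.3 to 0.5 µm, and 9 to 16 fields per well, aiming for at least 200 cells. Autofocus on the gelatin and keep exposures fixed. For twelve treatments, use glass-bottom multiwell plates with triplicate wells, vehicle, a cell-free blank and a GM6001 control (10 to 25 µM) on every plate, across three independent experiments.

Use one shared CellProfiler pipeline or Fiji macro to correct illumination, count DAPI nuclei, outline cells with phalloidin and threshold dark gelatin against its local background. Set the rules on controls, then lock them. Report degraded area under cells per nucleus, alongside cell count and spread area to flag toxicity. If degradation outside the outlines exceeds the blank, report it separately, divided by cell-free area, at matched sparse density and incubation time. It can come from released proteases as well as holes that cells have left behind, so pooling could dilute a drug's effect on either compartment. Treat each experiment as the replicate.

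Before switching, image existing control and inhibited coverslips both ways, and have two users run the analysis. If 20x misses small holes, use 40x. If only the confocal is available, single-plane tiles with an opened pinhole will still save considerable time. Reserve 63x for confirming invadopodia in your hits, adding a cortactin or Tks5 stain in the free red channel.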